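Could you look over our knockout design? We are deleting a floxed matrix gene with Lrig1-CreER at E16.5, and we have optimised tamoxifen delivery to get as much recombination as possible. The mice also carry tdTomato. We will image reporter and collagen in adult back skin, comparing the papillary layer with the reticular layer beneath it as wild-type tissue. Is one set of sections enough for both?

You will need separate control animals, because that reticular layer may contain knockout cells. Although sparse induction mostly hits dermal papilla and arrector pili, efficient induction extends to many sheath cells, reticular fibroblasts and a few Sca1+ cells in the fat. Comparing layers could therefore hide your phenotype.

Map a pilot litter first, scoring the percentage of PDGFRα+ cells that express tdTomato in each compartment, as deep labelling is not well quantified. Confirm deletion directly, since your allele may recombine differently. Then compare matching layers against identically induced Cre-positive littermates lacking the floxed allele.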